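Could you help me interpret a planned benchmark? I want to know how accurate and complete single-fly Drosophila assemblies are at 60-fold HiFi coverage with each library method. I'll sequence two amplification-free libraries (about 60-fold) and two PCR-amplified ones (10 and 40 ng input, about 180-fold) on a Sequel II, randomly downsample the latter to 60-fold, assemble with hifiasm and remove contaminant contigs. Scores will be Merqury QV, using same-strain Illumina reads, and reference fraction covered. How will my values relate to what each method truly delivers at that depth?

Discarding two-thirds of the amplified reads might look like a handicap, but a random third is statistically what you would have obtained by sequencing that library to 60-fold. It retains the same read lengths, PCR errors and coverage bias. Assemblers like hifiasm rely on reasonably even coverage, so poorly amplified regions may break or vanish, but that is a real cost of the method at this depth. Just calculate depth from fly reads, since microbial content can vary.

Merqury assumes that the Illumina reads represent the assembled genome, ideally from the same individual. Yours come from the same strain, so variants private to a sequenced fly count as errors. In an inbred stock, with reads covering the same sex chromosomes, that should be a small penalty applying to both methods. Roughly one such variant per megabase would barely affect QV 50, though it would compress differences near QV 60.

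Your values should therefore be fair estimates of what each method delivers at 60-fold, with no systematic distortion from downsampling. Treat exceptionally high QVs as slightly conservative, and read reference fraction as completeness over the sequence that the reference contains.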